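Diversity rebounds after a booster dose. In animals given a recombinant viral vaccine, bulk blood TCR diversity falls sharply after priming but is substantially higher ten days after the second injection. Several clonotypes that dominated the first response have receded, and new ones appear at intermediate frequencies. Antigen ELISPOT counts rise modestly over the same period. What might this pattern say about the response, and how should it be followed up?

The likeliest explanation is a modest boost spread across more clones, on top of normal contraction of the primary response. Immunity to some vectors limits antigen expression from a second dose, so the burst is smaller and the diverse background repertoire becomes visible again. That fits the small ELISPOT rise, but higher bulk diversity does not by itself show that the antigen response has broadened.

The new clonotypes could be antigen-specific clones that were previously subdominant, or they could recognize the vector. The initial fall may also owe much to the vector preparation, even with a strong antigen ELISPOT, because diversity reflects expansions of every specificity. Timing is the other main possibility. Recall responses often peak earlier than primary ones, so by day ten the original clones may have expanded and then contracted or entered tissues.

Start with the existing data. Downsample to equal UMI counts, check that cell inputs were comparable and that visit is not confounded with batch, and track individual clones within each animal. Look for the new clones at low frequency in earlier samples. A sample taken just before boosting is the most useful comparison, because if diversity had already recovered, the booster did not cause the rebound.

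Next, stimulate stored cells from both time points for 18 to 24 hours with separate antigen and vector peptide pools, at about 1 to 2 micrograms per mL per peptide, alongside an unstimulated control. Include whole empty vector, which can reveal responses the peptides miss. Sort activated CD4 and CD8 cells, sequence them, and map their clonotypes onto the bulk data. New clones in the antigen fraction support clonal broadening, while those in the vector fraction point to a vector contribution. If cells are scarce, ELISPOT with antigen subpools and vector peptides will show whether the targets have changed.

In a repeat study, sample at baseline, before boosting and around days 5, 7, 10 and 28, staggering bleeds in small animals. Include prime-only and empty-vector boost groups, and collect spleen and relevant tissue at the end. Also sequence animals given matched empty vector for both doses, and credit the antigen only with changes beyond theirs. Clones above 1% and V/J usage may separate these groups better than diversity. Measure vector-neutralizing antibodies in pre-boost serum as well. If high titers accompany weak boosting, try a longer interval or a different vector.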